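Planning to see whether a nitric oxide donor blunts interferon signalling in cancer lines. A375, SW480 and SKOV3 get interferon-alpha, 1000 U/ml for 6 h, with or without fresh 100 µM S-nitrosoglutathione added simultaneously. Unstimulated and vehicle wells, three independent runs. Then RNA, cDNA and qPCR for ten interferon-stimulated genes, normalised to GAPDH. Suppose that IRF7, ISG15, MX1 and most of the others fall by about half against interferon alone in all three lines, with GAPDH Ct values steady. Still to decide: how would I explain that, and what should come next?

The qPCR measures transcript abundance at six hours, so a halving represents about one extra cycle for the interferon-stimulated genes. With GAPDH steady, a shifting normaliser cannot explain it. Carry-over into the assay is also implausible, since RNA purification removes the donor and GAPDH would be exposed to any inhibitor too.

General toxicity could nevertheless lower newly induced transcripts while sparing the long-lived GAPDH message. That would require a substantial loss of transcription within six hours. S-nitrosoglutathione at 100 µM releases nitric oxide gradually and is usually tolerated over this period, so a broad shutdown in all three lines is less likely than an effect on the interferon response. Steady GAPDH also argues against major cell loss if equal fractions of each well were processed.

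The other issue is which chemistry is responsible. The donor releases nitric oxide, transfers nitroso groups directly to protein thiols, and yields glutathione disulphide and nitrite. If nitric oxide chemistry played no part, decomposed donor should suppress the genes equally. These products are unlikely to halve the response at this concentration, but vehicle does not test them. Direct damage to the co-added interferon is also unlikely, because the cysteines of the usual alpha-2 form are paired in disulphides and serum, if present, supplies abundant competing protein.

The likeliest explanation is that the donor partially blunts interferon-alpha-induced gene expression in all three lines, probably through nitric oxide or S-nitrosation. The affected step remains open. Next should come a dose response with donor-only and decomposed-donor wells, an unrelated donor such as DETA-NONOate, a viability measurement and an unrelated inducible transcript. STAT1 and STAT2 phosphorylation and nuclear entry at 15 to 60 minutes would then locate the effect. A reduction would point to the receptor, kinases or STATs, whereas intact activation would direct attention to promoter binding, chromatin regulation or transcript stability.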